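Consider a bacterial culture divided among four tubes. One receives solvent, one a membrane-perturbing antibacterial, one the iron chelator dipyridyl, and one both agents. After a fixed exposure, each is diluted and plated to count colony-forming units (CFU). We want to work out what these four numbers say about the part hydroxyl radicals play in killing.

At chelator dose d, define killing as L(d) = log10(CFU without compound / CFU with compound). This ratio removes the chelator's effect on its own, but retains any effect peculiar to the combination.

As bookkeeping, write L(d) = L(0) − P + H, where P is protection through radical suppression and H is added harm. Unchanged killing implies only that P equals H. Dismissing radicals requires both that H is negligible and that suppression occurred.

Neither is guaranteed. Dipyridyl that is innocuous alone can increase a membrane-active compound's radical signal, DNA damage and lethality. Counts therefore need a second observable.

Measure hydroxyphenyl fluorescein fluorescence by cytometry alongside CFU, for solvent and compound at 0, 250 and 500 µM chelator, with no-dye controls and at least three independent cultures. Falling signal and falling L suggest a contribution. Baseline signal with sustained L suggests radicals are dispensable. An unsuppressed signal decides nothing.

Finally, eliminate H by omitting the chelator and removing oxygen instead. Undiminished killing means reactive oxygen is not required.

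Cancellation is inferred, and reports differ among compounds, so test yours directly.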